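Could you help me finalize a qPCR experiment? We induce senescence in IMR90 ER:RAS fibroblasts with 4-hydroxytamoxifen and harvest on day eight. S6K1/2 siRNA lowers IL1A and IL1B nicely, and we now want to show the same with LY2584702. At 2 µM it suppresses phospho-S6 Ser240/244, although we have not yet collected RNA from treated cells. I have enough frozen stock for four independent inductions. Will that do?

Treat those four as a pilot, because the drug effect will probably be much smaller than your siRNA effect. LY2584702 lowers IL1A and IL1B only slightly despite suppressing phospho-S6, while silencing either kinase alone lowers cytokines and barely alters that marker. Your blot establishes drug activity only.

Use 20% as a provisional reduction, recognizing that the evidence comes from a single fibroblast model and that no change may be detectable. In cycles, that is δ = −log2(0.8) = 0.32.

Split every induction between vehicle and drug, and calculate the standard deviation s of the ΔCt differences. For 80% power at two-sided α = 0.025 per gene, prepare about 9.5(s/δ)² + 3 pairs. Even an s of 0.3 would require twelve. If you cannot expand your stock, aim to exclude a large effect with a confidence interval.

Keep your dose, carry the double siRNA and 25 nM Torin1 as positive controls, and replace the drugs every two days. Confirm that LY2584702 preserves phospho-4EBP1 and arrest. If the controls respond, a weak result is believable without showing that S6K is unnecessary.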